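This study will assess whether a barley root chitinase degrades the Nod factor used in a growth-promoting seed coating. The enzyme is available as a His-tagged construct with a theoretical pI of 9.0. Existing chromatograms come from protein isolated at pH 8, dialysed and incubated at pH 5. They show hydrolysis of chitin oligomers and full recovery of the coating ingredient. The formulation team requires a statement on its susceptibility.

Chromatograms like these arise either when a substrate is resistant or when preparation and assay conditions mask its cleavage. Chitin hydrolysis can persist in both cases, so the existing result will be classed as inconclusive.

The primary analysis will use enzyme newly extracted in the cold and purified at pH 7.5. On elution, it will immediately receive an equal volume of glycerol and be adjusted to pH 7.0 with 500 mM sodium acetate, pH 4.0. It will be assayed fresh, with imidazole lowered by dilution alone.

Each 100 µL reaction will contain 25 mM potassium phosphate at pH 7.0, 0.5% DMSO, 10 µg/mL BSA, 60 µM Nod factor and 0.25 µg/mL enzyme. Following 12 hours at 37 °C, butanol extracts will be separated on C18. Susceptibility will be defined as mass-confirmed acylated fragments absent from empty-vector reactions.

Because support for these conditions is limited to one enzyme, any negative will trigger tests at pH 5, 6 and 7 and at higher enzyme doses, controlling for imidazole carryover. Resistance will be claimed only for the conditions examined.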